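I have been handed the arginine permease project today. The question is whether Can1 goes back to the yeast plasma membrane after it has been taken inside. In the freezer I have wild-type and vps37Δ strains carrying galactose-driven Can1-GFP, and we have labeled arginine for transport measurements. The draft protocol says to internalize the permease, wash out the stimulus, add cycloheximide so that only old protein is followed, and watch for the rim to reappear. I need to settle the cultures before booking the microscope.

The cycloheximide step worries me most. With Fur4, 0.1 mg/ml leaves recycling undetectable in vps37Δ cells that otherwise recycle it well. If Can1 behaves similarly, the draft would give me a false negative. I will let the promoter limit synthesis instead.

I'll start with about 90 minutes in galactose and 20 in glucose, then record baseline uptake. About an hour without carbon clears Fur4 from the surface, but I must see whether that works for Can1. Once the rim is dark, I'll divide the culture between glucose alone and glucose with cycloheximide. At about 3, 10, 30 and 60 minutes I'll take images and calculate 100 × arginine uptake / baseline uptake.

The drug-free vps37Δ culture answers the question: rim and uptake recovering together would indicate recycling. Wild type may just deliver everything to the vacuole, so my positive control will be Fur4-GFP in vps37Δ.

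I can't assume the block extends to Can1. The treated half checks that, and only if it holds will I later use the drug to measure internalization separately from return.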